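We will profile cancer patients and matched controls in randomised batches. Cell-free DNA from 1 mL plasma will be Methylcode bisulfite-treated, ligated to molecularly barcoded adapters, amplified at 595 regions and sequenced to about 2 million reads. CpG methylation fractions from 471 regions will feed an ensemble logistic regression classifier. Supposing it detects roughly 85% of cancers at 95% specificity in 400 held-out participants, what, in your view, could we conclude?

Bisulfite converts unmethylated cytosine to uracil, which is read as thymine, while methylated cytosine remains cytosine. The classifier combines the resulting methylation fractions across hundreds of regions to recognise patterns associated with cancer.

Any cytosine that escapes conversion looks methylated, so could uneven conversion explain the performance? It would have to differ systematically between patients and controls. Conversion with commercial kits is typically around 99% or better, and randomised batches spread the remaining variation across both groups. That adds a little noise, which tends to weaken discrimination and is already reflected in the held-out result. It is not a plausible source of 85% sensitivity at 95% specificity.

We could conclude that methylation in cell-free DNA from 1 mL of plasma distinguishes these cancer patients from matched controls well, including people not used for training. Assuming about 200 participants per group, rough 95% confidence intervals would be 80–90% for sensitivity and 91–98% for specificity. That is good evidence of discrimination in the population sampled, and it would justify a prospective screening study.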